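A genomicist naturally assumes that one clone holds one piece of DNA. Yet two unrelated pieces can join in one circle, with two copies of the cloning vector between them. Assembly software merges those copies, the joins disappear, and genes from different organisms seem to be neighbours.

A physiologist likewise takes each spontaneous blip at a synapse for one vesicle of transmitter. In hyperexcitable flies, several vesicles probably discharge together, making the supposed unit too large. Both researchers credit one thing with what belongs to several.

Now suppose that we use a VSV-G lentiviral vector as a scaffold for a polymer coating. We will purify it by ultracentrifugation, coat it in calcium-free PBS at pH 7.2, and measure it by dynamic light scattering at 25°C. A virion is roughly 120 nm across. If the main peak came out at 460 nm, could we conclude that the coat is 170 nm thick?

That subtraction assumes one core inside each object. Whenever an instrument cannot see the joins in a group, it gives the whole group's size to one member. Our scattering particle corresponds to the clone or the blip, and it may hold many virions. We would overestimate the coat, and might even report one where no polymer had attached.

The analogy cannot supply the size or the cure, so learn these. With little serum protein per virion, this vector sticks to itself even in neutral, calcium-free buffer, probably through envelope glycans. Uncoated material can already peak at 400–500 nm.

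So measure uncoated vector first. Then titrate serum into aliquots, up to 10%, at several vector dilutions, keeping the pH below 7.4 and running serum-only blanks. Clusters should disperse as serum per virion rises. Since serum itself scatters, confirm that the vector signal now survives a 0.2 µm filter. Assign no coat thickness while the uncoated control gives the large peak.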